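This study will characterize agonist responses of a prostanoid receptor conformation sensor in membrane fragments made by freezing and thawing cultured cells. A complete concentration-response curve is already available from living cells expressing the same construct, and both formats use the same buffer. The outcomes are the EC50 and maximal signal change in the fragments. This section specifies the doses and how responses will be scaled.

Scaling to the top of a series centred on the cellular EC50 could mistake a partial response for the maximum and understate the fragment EC50. Prostanoid receptors often lose affinity on disruption, even with unamplified sensors in matched buffer.

We will therefore anticipate a 10- to 30-fold higher EC50 and test eight half-log concentrations spanning 0.3 to 1,000 times the cellular value, solubility permitting. Normalization will require a demonstrated plateau. Because findings vary between laboratories, the analyst must measure the actual shift against intact cells run in parallel.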